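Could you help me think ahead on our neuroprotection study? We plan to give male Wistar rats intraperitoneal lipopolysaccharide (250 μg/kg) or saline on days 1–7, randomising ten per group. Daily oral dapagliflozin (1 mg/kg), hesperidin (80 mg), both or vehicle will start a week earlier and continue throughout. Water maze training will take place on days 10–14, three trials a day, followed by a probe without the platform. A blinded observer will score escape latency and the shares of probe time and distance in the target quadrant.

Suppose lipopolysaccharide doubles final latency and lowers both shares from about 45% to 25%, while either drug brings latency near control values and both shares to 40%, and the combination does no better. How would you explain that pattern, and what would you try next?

A share of 25% is chance, so the lipopolysaccharide rats show no preference for the platform's location, and 40% recovers about three quarters of the deficit. Could sick rats simply be swimming slowly? That could lengthen latency, but a slow rat that remembers the location would still concentrate its path there, and your distance share falls just as far as the time share. Training also begins three days after the last injection, with the probe about a week after it, when acute sickness should have subsided. Motor differences therefore don't explain this pattern.

The likeliest mechanism is that both drugs dampen the inflammation and oxidative stress that impair hippocampal function, although behaviour alone can't establish that. The combination's lack of advantage says little about whether they share a pathway. Either drug already brings latency near normal and leaves only five percentage points to recover on the probe, a gain that ten rats per group would be unlikely to resolve.

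I would read this as each drug largely preventing a spatial learning and memory deficit, with the combination meeting a ceiling. Next, test lower, partly effective doses alone and together to look for additivity, and measure hippocampal cytokines, microglial activation and oxidative damage. Then start treatment after the lipopolysaccharide course to learn whether the drugs can also reverse an established deficit.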